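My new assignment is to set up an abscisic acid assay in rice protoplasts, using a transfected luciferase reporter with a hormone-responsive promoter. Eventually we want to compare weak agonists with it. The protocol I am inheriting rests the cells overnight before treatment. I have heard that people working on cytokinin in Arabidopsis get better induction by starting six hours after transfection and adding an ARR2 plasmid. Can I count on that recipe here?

The recipe is dependable for ARR5-luciferase in Arabidopsis suspension protoplasts. There, an overnight rest leaves mock wells bright and takes away much of the cytokinin response, and a six-hour start does better. If my reporter suffers in the same way, the inherited protocol could make weak agonists look inactive.

But I am changing the species, the promoter and the hormone, so an early start is only my best first bet. Even for ARR5, some other early hour might be better than six, and a WUS reporter usually needs eight.

ARR2 is easier to decide. It enlarges the ARR5 response about sevenfold or more by relieving a shortage of B-type regulators in the cytokinin pathway. That gives me no reason to add it to an abscisic acid assay. In cytokinin work I would test inhibitors with and without it, as it hides some of them.

These are my steps for settling the timing.

1. I will transfect one batch of protoplasts and divide it, so that differences between preparations cannot decide the result.

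2. I will start one portion at six to eight hours and the other after the usual overnight rest. Each will have replicate mock and hormone wells.

3. At each start, I will add 200 µM D-luciferin and read every five minutes. After an hour I will add abscisic acid or solvent and record for ten more hours, treating these as starting conditions for rice.

4. I will subtract the mock area under the curve from the treated area and compare that difference with the scatter among replicates. I will also look for bright mock wells that gain little from treatment.

RT-qPCR would not settle this for me, since native ARR5 and ARR7 transcripts respond well at sixteen hours even though the ARR5 reporter does not.

I will run the split batch first, without ARR2, and test the agonists at whichever time gives the largest difference relative to scatter.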